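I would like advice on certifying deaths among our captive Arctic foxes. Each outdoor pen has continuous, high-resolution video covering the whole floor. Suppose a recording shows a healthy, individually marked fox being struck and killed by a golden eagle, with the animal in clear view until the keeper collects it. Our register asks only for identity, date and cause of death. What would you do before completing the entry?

Most people would watch the recording and write down what it shows, and here that is right.

Unwitnessed deaths take more work, because some captive Arctic foxes killed by golden eagles have neck and shoulder punctures without skull wounds. For those deaths you would skin that region and open the mouth for feathers, which are only suggestive.

Your footage would cover the whole kill, so neither finding nor missing those signs could change the verdict. Confirm the fox's markings, archive the clip with its date, and enter golden eagle predation.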